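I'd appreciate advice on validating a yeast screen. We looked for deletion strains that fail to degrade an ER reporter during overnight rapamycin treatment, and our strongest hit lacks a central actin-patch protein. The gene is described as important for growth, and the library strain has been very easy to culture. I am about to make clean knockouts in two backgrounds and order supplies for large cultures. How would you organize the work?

Hold the order and start building a degron strain. Your hit is healthier than its gene predicts, probably because passaging selected a suppressor. Expect clean knockouts in either background to die overnight, making cleavage uninterpretable at any scale.

That is a prediction, so test it. Spot fresh knockouts, the parent and the library isolate at permissive and high temperatures, looking for sensitivity that the library isolate has lost. Measure survival early and late in rapamycin, and retain the overnight endpoint only if fresh cells tolerate it.

Failing that, deplete with 250 µM auxin for 90 minutes, confirm the loss, and induce with 200 ng/mL rapamycin. Stop at three hours, because prolonged depletion can be lethal too. Little reporter is degraded by then, so compare the percentage of Atg11 puncta colocalizing with Atg40 against time zero. Look for a blunting of the roughly threefold rise expected with vehicle or with auxin in degron-free cells.

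Support this early result with overnight degradation in milder pathway mutants, such as scs2Δ scs22Δ, and verify that bulk autophagy continues.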